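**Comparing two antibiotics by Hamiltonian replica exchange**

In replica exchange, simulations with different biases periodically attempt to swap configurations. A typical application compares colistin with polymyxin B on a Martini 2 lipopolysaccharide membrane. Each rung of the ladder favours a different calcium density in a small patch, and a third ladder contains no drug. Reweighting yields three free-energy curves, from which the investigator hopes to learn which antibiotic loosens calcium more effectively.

Good exchange rates show that neighbouring rungs overlap, but they do not establish that the membrane is mobile. Calcium-depleted LPS can solidify in Martini 2, trapping ions and water among its sugars. Polymyxins let this happen with more calcium still present, so a drug that loosens calcium may seem to secure it.

The analysis therefore begins by reassembling continuous trajectories, since swaps between differently frozen configurations can mimic motion. Divide these into blocks of equal duration and label each by its calcium density. For every block, prepare separate time-averaged lateral maps of calcium, core sugars and headgroup water, and obtain the mean lipid A phosphate fluctuation from RMSF = √⟨|x − ⟨x⟩|²⟩. A frozen block shows pinpoint densities, most tellingly for water, and an RMSF below that of an unbiased membrane without drug.

Rank the antibiotics only over densities at which all three systems remain fluid. Withhold the ranking if no such interval exists or if steepness follows solidification. Support for this restriction is thin, and any ranking should be tested with the same measurements in all-atom simulations.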